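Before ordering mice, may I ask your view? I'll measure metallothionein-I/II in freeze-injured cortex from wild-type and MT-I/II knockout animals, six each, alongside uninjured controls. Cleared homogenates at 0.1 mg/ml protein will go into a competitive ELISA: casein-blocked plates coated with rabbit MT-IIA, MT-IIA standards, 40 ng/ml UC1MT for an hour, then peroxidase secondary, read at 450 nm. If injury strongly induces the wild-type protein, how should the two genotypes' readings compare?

I first need to get the direction of the readout right. Metallothionein in the sample occupies UC1MT and keeps it off the coated plate, so more protein means less bound peroxidase and a lower absorbance at 450 nm.

My first concern is that the knockouts still make MT-III, a related protein abundant in brain. If UC1MT bound it well, both genotypes would show apparent MT-I/II. However, UC1MT is an MT-I/II antibody, and MT-III differs appreciably in sequence, including an insertion near its amino terminus and another in its carboxy-terminal domain. To obscure the comparison, it would have to compete about as effectively as the strongly induced MT-I/II. Weak cross-reactivity would add only a small background shared by both genotypes, so I don't expect it to change the result. The knockout samples will themselves put a limit on that background.

I also wonder about the rest of the homogenate. Tissue components can reduce antibody binding somewhat, making a sample without MT-I/II read above zero against buffer standards. That matters for absolute amounts, but equal protein loading should make it similar between genotypes, and it is unlikely to conceal a strong induction. Mouse IgG leaking into the lesion should mostly wash off the blocked plate before the secondary is added.

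I therefore expect injured wild-type cortex to give clearly the lowest absorbance and the highest calculated MT-I/II. Uninjured wild-type cortex should show a much smaller amount, possibly near the detection limit. Injured and uninjured knockouts should both give high absorbances near the no-competitor level, corresponding to background, with no meaningful rise after injury. I would go ahead and order the mice, and prepare the standards in knockout cortex homogenate at 0.1 mg/ml so that the zero and the calibration match the samples.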